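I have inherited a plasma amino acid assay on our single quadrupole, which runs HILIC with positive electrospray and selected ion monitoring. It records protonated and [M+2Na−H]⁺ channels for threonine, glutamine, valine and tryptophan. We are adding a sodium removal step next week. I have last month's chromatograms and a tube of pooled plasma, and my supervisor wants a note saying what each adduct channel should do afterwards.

I cannot simply write "lower" four times. Each channel reports roughly recovery × ionization efficiency × adduct fraction, and sodium affects both of the last two. It supplies adducts, but its broad band also suppresses the spray. That happens in the source, so it applies to a quadrupole as much as to any other analyser.

First I need a channel at m/z 226.95, because our method does not show where the sodium formate cluster elutes. If threonine and glutamine follow that band, I will predict larger adduct peaks, even with over 90% of the sodium removed. Their signals are probably limited more by suppression than by sodium supply. For early, less polar tryptophan I will predict a decrease, and valine may stay put.

The evidence is thin and does not separate polarity from retention, so I will measure the changes myself.

1. I will precipitate matched 100 µL aliquots with 300 µL of cold acetonitrile, reserving half of them as controls.
2. I will pass the other supernatants through conditioned 30 mg mixed-mode strong cation exchangers and keep the flow-through.
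3. I will elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both with 0.0125% ammonium hydroxide. Concentrated ammonium buffer would wash the sodium back in.
4. I will pool each cartridge's fractions, dry all samples and reconstitute in 100 µL of 90% acetonitrile.
5. I will compare absolute areas channel by channel, since ratios could hide a rise in both ions.
6. I will infuse labelled analytes after the column and plot 100 × (extract signal / solvent blank signal) − 100. Less negative values after cleanup would show relieved suppression.
7. I will run an extraction blank and eight spiked levels, requiring five or more within ±15% of nominal.

My note will say to judge sodium removal by the cluster channel.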